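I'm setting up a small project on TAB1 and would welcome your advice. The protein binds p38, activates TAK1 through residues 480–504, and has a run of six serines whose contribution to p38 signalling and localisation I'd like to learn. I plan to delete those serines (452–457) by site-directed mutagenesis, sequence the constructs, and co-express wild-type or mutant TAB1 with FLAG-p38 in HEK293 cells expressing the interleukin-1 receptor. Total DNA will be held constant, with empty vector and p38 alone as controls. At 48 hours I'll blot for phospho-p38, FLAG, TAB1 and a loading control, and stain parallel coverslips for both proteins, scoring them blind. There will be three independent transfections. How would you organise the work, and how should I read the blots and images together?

TAB1 can promote p38 phosphorylation both by binding it directly and through TAK1, and it can influence where p38 resides. Might the deletion misfold the TAK1-activating segment? That would require the serines to support its structure, but they lie over twenty residues upstream in a flexible region, and the segment forms its own short helix against TAK1. Misfolding is therefore unlikely, and the deletion is a reasonable test of their contribution.

Sequence the constructs first, then run all conditions together in each transfection, preparing lysates and coverslips in parallel. Quantify phospho-p38 relative to FLAG, checking that TAB1 levels are comparable. Score nuclear versus cytoplasmic staining in cells with similar expression, treating each transfection as one replicate.

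Compare both constructs with p38 alone, then with each other. Higher phosphorylation with the mutant means the serine stretch restrains activation, while lower means it supports it. An accompanying shift in staining implicates the stretch in localisation too, a shift alone suggests a mainly spatial role, and no change in either suggests it is dispensable under these conditions.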